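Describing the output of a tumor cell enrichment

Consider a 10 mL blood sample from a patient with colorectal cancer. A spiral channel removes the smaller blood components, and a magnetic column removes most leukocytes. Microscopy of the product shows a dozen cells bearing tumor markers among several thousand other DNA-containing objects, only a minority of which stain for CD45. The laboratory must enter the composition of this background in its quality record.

Bare nuclei can be the largest component, well above erythroblasts. Their size retains them, and their lack of surface antigens defeats both depletion and antibody panels. Label them with fluorescent concanavalin A, setting the threshold with isolated nuclei and intact cells. Record an object as a bare nucleus when it binds the lectin but lacks tumor markers, CD45/CD16, glycophorin A and CD41. Brightfield should show no cytoplasm. Adding the leukocytes, erythroblasts and megakaryocytes identified by those lineage markers can bring coverage above 90%. Supporting data are limited, so each laboratory should measure its own proportions.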